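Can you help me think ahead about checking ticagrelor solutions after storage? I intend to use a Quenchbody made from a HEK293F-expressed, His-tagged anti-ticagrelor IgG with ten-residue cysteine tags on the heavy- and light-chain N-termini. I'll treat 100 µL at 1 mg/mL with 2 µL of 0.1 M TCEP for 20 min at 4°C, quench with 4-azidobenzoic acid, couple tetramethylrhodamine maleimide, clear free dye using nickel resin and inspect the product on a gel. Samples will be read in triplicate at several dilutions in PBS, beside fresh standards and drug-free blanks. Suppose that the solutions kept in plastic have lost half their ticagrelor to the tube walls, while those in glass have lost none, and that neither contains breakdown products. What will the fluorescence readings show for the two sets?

The glass-stored solutions should match fresh standards of the same nominal concentration. The plastic-stored ones should fluoresce less and read back at about half that concentration.

Ticagrelor binding releases the rhodamine from quenching by the antibody's tryptophans, so signal rises with dissolved drug, and drug left on the tube wall never reaches the well. Raw fluorescence won't simply halve, because the probe has a baseline and its response saturates. Instead, each plastic sample should resemble its glass counterpart diluted a further twofold. Use dilutions on the rising part of the curve, since the sets will converge at either extreme.

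Could reduction and labelling spoil the binding site? Your TCEP is about 2 mM, applied briefly in the cold, which should free the tag cysteines while sparing the buried disulfides that stabilise the variable domains. The dyes sit on flexible tags that let them move aside. Any modest loss of affinity or active probe would also affect standards and samples equally, leaving the twofold difference in calculated concentration intact.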